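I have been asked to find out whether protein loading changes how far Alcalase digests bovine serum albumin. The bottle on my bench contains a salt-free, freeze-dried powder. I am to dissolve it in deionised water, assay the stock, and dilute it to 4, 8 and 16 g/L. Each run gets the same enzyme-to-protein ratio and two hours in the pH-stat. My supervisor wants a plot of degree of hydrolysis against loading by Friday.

I should dilute the stock and run the series as planned. With citrated plasma, I would dialyse and remeasure protein first, because its small solutes can lower measured hydrolysis by about a third even in dilute runs. Adding water leaves their amount per unit of enzyme unchanged. My albumin is already salt-free, though, so dialysis would have practically nothing to remove. I will dose the enzyme from the assayed protein, hold pH and temperature constant, and read any reproducible trend as an effect of loading.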